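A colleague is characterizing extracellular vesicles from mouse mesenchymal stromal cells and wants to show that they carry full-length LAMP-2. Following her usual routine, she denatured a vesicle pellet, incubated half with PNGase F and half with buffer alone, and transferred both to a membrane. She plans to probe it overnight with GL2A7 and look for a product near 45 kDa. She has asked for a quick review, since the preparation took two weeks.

The matched mock is sound, but she should change the antibody before probing. With GL2A7, the likely outcome is a broad band in the mock and an empty digested lane, because this clone can stop recognizing mouse LAMP-2 after PNGase F. She could easily blame degradation and discard good vesicles.

To see the product, she needs an antibody shown to bind the deglycosylated protein. I would try one against the cytoplasmic tail, which carries no glycans, after checking its isoform specificity. She can validate it on mock-treated and digested lysate from the parent cells, looking for a shift to roughly 40-50 kDa. She should test GL2A7 on that lysate too, since experience with it is sparse and varies among labs.

She can then probe the vesicle membrane with the validated antibody and check digestion using EPR21151 against CD63. A strong, shifted CD63 band shows that the enzyme and transfer worked. If LAMP-2 is missing even from the mock, she should compare untreated vesicles and look into handling or proteolysis.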